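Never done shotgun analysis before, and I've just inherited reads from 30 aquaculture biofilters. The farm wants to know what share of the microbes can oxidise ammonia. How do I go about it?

Count the ammonia oxidation gene amoA relative to universal single-copy genes. You don't need assembly.

1. Trim the reads with fastp.
2. Search them with DIAMOND blastx against curated bacterial, archaeal and comammox AmoA proteins, starting at 80% identity over 40 amino acids. Include the related methane oxidation protein PmoA, and discard reads matching it best.
3. Estimate genome equivalents from the same reads with MicrobeCensus.
4. Divide each group's amoA coverage (aligned bases over gene length) by genome equivalents, then by copies per genome: two to three for Nitrosomonas and relatives, and usually one for archaea and comammox.
5. Sum the groups and multiply by 100.

False matches can inflate a single gene's count, so check that the partner subunit amoB gives a similar estimate from the same groups. Cross-check against a SingleM taxonomic profile, remembering that many Nitrospira oxidise nitrite but not ammonia. Report approximate percentages, and measure ammonia removal if the farm also wants filter performance.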